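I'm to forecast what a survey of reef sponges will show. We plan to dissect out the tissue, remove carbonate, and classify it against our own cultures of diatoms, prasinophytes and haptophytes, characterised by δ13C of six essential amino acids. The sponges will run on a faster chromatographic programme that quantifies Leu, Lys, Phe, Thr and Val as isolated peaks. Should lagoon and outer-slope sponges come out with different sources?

Sediment carbon is the familiar worry with sponges, but carbonate will be removed and cannot contribute to isolated amino acid peaks anyway.

More important, changing the instrument method changes which variables reach the classifier. When two references owe their separation to one variable, dropping it makes them interchangeable, however precise the other readings are. The fast programme gives me no isoleucine. I suspect that it will blur our diatoms and prasinophytes, making sponges with different food appear alike.

My reason is that, in a published marine library, those groups overlap without Ile, though they and the other groups stay apart without Lys. That is enough to hide a reef versus offshore contrast. Our strains differ and include haptophytes, so I can't assume the same outcome. Before forecasting, I'll centre and fit our cultures twice, once with all six and once with the fast panel, then compare cross-validated mistakes for each pair. Any dependence on Ile should appear as extra confusion in the second fit. If it does, I'll ask for a programme that resolves Ile, or else pool the affected sources.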